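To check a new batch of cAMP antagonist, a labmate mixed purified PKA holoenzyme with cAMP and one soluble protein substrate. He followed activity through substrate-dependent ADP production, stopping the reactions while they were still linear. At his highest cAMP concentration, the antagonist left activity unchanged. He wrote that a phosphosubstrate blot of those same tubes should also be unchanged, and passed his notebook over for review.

The entry can be approved. In cells, an unchanged response can conceal lost phosphorylation, because the response may rely on one saturated kinase pool while the blot adds up many others. These tubes contain a single well-mixed kinase and a single substrate, and ADP production counts the very phosphate transfers that the antibody detects. Neither measurement has a reserve that the other lacks. He should load equal volumes and expect matching bands, as is usual when excess cAMP outcompetes the antagonist.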